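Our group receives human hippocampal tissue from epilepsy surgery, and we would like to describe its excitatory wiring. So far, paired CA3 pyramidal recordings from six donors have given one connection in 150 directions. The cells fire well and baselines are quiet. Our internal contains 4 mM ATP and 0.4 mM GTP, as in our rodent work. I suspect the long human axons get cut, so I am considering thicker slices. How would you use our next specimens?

I would vary the internal solution before the thickness. Nucleotides leaking from pressurised pipettes may shut down connections before you obtain a seal, leaving firing and baselines normal. This could cost most of the connections in rat CA3, but the evidence is sparse, leakage is only a proposed cause, and the effect in human tissue needs its own test.

1. Split each donor's slices between your current internal and one lacking both ATP and GTP. Interleave them, matching subregion, temperature and cell separation.
2. Minimise pressure and repeat approaches, and follow response amplitudes for rundown.
3. Work towards 500 directions per solution, roughly enough to resolve 1% against 4%.
4. Compute connections per tested direction and the ratio between solutions, with intervals clustered by donor. Clearly more connections without nucleotides would point to masking.
5. Reconstruct filled pairs. If silent pairs often have axon-to-dendrite contacts, truncation is unlikely to be the main explanation.

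Until then, present your figure as a detection rate alongside the recipe, without attributing it to human biology or slicing.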